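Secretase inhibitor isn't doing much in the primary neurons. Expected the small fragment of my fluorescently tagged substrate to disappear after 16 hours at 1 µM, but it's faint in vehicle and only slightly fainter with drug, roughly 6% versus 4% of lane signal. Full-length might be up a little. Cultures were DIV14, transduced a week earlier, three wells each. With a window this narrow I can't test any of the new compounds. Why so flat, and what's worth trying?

My best bet is that most of that faint band isn't secretase product. Fluorescent proteins resist lysosomal digestion, so a week of expression can leave a stable tag fragment that outlasts a 16 hour treatment. If the tag is mCherry or a relative, boiling also splits it. Compare boiled with 37 °C samples, check the band against the predicted size, and include a cleavage-resistant mutant if available.

The drug may therefore be working. Blot the same lysates for an endogenous substrate: APP C-terminal fragments should accumulate with gamma-secretase inhibition, while C99 should fall with BACE inhibition. For gamma-secretase, expect the membrane stub to build up, with little change in full-length, and the released fragment to be faint because it is rapidly degraded.

If the endogenous marker doesn't move, try fresh inhibitor at 0.1, 1 and 10 µM beside a reference compound. If it does, start dosing a day or two after transduction and replenish at feeds, so that old fragment never accumulates. If the fragment is essentially free mCherry, the blot may also undercount it, which would explain its faintness but not its persistence. Check by scanning an unboiled gel for red fluorescence.

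For screening, I'd switch to stub accumulation for gamma-secretase, or shed ectodomain in the medium for alpha or beta, changing the medium at dosing. An Aβ40 ELISA is a good fallback for beta or gamma, and HEK cells are easier for ranking compounds before confirming in neurons.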